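A genome annotator naturally assumes that repeat-finding software finds all the repeats. In fact, the standard searches are designed for dispersed elements and short motifs. Long stretches of back-to-back copies can escape both, leaving a total that is credible but much too low.

A spectroscopist may likewise assume that a light pulse reveals every excited state by ejecting electrons. Yet a slow intermediate can stay invisible, possibly because it needs more energy than the pulse delivers. In both fields, success with some forms is mistaken for coverage of all.

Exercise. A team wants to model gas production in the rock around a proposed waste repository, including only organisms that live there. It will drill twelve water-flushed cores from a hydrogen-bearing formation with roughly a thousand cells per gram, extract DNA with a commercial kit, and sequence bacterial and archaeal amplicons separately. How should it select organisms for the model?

Solution. Selection requires a detector of contamination, so ask what each candidate cannot see. A published genus list resembles the repeat software: developed mainly on bacteria, it finds plenty while missing archaea. A blank amplified with bacteria-specific primers resembles the pulse, giving no signal from something that may be present. Since methanogens can turn up in extraction blanks, either method could put a spurious methane source into the model.

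A methanogen therefore needs support from controls able to detect it, however well hydrogen would explain its presence. Collect field, drilling water, extraction and no-template controls, and sequence them with both primer sets regardless of visible product. Compare single-nucleotide variants before filtering. Investigate overlaps, since real sample sequences can stray into blanks. Select variants that recur in cores and are absent from controls, and corroborate the influential ones by independent extraction, genomes or culture.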